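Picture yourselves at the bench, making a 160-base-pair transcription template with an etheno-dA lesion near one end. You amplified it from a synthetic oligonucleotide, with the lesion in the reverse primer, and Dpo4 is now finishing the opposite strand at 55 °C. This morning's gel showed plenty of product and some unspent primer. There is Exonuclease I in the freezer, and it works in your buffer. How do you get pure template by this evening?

Reach for a column first, then restore the magnesium-containing buffer and digest. Why the detour? At 37 °C, your spare primers can stick to one another, and Dpo4, still active, can copy them into double-stranded dimers. Your nuclease cannot touch those, and you cannot bet on it winning the race. Taking away polymerase and dNTPs ends that race. Direct addition is only for PCRs that leave no detectable primer. Nobody has established how little primer is safe, so look on a gel afterward for new bands below your template.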